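Dear colleague,

Seeing a mutant protein repair DNA normally in a tube, you might declare it healthy. Yet it can fail in cells, and a little more salt exposes the fault, possibly because low salt props up its weakened contacts.

Likewise, a drug blocking the nerve peptide substance P looks useless when a mouse colon is inflated briefly, probably because little peptide is released. Under long, strong inflation it reduces firing. Both tests omit a condition that lets a difference show.

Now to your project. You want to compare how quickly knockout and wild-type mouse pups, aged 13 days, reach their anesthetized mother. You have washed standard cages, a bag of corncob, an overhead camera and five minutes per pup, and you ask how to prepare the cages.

You too are lifting a response out of its usual surroundings, and whatever depends on those surroundings may disappear. A spotless floor is your low-salt buffer or brief inflation: both genotypes could run out the clock and look alike. Here, however, the missing condition is a comfort, so don't make the test harsher.

On entirely clean bedding most pups may freeze despite their mother's scent, probably because the place is unfamiliar. Mix 30 cc of soiled bedding from the litter's own cage with 100 cc of clean corncob, and spread it evenly. Clean the cage and lay a fresh portion for each pup. Before comparing genotypes, confirm that most untreated pups reach her.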